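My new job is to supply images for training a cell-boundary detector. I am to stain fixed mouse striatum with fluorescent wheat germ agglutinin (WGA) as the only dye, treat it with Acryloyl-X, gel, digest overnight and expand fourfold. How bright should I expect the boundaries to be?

Bleed-through is the usual worry with training images, but I have just one dye. What bothers me is that I look only after a step that pulls things apart, where fragile connections break and seem never to have existed. A chemically treated protein complex can be whole in solution yet split during electrophoresis, possibly at a weakened interface.

My fragile connection is between WGA and the gel, probably because Acryloyl-X finds few lysines on it. Boundaries could fall well below the 64-fold dimming from expansion, and the detector would learn to merge cells. Neither initial brightness nor antibody retention gives me a number. Other labs disagree about the loss, so I'll measure one volume's integrated signal before and after.

I'll begin with biotinylated WGA at 5–20 µg/mL, followed by acrylamide-modified streptavidin at 10–20 µg/mL, both overnight with washes, to build the pattern into the gel. Once the protease is washed out, I'll try 1 µM biotin-coupled fluorophore overnight.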